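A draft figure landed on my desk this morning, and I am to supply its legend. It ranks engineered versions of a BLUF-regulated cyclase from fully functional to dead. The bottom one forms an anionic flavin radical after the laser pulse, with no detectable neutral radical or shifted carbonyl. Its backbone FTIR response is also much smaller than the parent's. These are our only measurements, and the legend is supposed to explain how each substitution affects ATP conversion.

I can't write "dead" from these panels. They look like two confirmations, yet each could overlook a working enzyme. Pulses miss inefficient switching that adds up under a lamp when the lit state lasts seconds. Light-minus-dark FTIR misses whatever was lit-like to begin with. Those explanations are tentative and the precedent is limited, but efficiency near the parent's remains possible.

The ranking needs rates under continuous illumination for every version. I'll request these measurements:

1. We should look for any flavin red shift under sustained light, counting a small one as a clue.
2. Regardless of that result, we should follow pyrophosphate release through coupled NADH oxidation at 340 nm.
3. We should compare absolute dark rates with the parent's to look for pre-activation.
4. We should vary ATP, fit v = kcat[E][S]/(KM + [S]), and show both constants with their ratio, since a reduced KM can offset slow turnover.
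5. We should confirm with quenched samples, adding coupling reagents after the light exposure.

Meanwhile, my legend will describe the spectra and state that catalysis is untested.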